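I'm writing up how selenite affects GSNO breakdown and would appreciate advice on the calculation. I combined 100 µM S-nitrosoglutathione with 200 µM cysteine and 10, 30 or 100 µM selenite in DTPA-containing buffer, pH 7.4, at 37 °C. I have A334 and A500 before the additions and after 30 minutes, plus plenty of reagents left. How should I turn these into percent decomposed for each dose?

Please rerun these as time courses, because your final readings cannot give that percentage. At these doses, GSNO is probably gone in around five minutes or sooner. Secondary products then rebuild the absorbance, even after subtracting A500, so full conversion can resemble a halfway stall.

Scan GSNO alone, add selenite and then cysteine, and rescan at least twice a minute for half an hour. Locate the trough in A334 − A500 and report 100 × (A_start − A_min)/A_start with its time. If the curve turns upward, write "at least" before that percentage, and inspect the spectra for any surviving 334 nm band.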